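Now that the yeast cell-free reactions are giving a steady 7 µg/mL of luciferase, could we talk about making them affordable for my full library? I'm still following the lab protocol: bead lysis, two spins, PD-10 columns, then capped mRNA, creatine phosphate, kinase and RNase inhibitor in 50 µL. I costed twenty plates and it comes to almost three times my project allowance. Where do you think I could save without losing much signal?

Shrink the reactions from 50 to 10 µL. That cuts reaction costs fivefold, which could put you within budget by itself, and 7 µg/mL is far more luciferase than a luminometer needs. Use sealed PCR plates or white low-volume plates, and go to 15 µL if replicates get noisy.

Then I'd look at these:

- Capped RNA is often the biggest expense for a library, so scale down transcription and capping too, and try half and a quarter of your present dose. Keep the cap, since dropping it can change both signal and rankings.
- Test RNase inhibitor at half, a quarter and none, because the need varies with the extract.
- Detection reagent may rival the translation cost. Try 2 to 5 µL of reaction with 10 to 25 µL of reagent.
- PD-10 columns can be washed and reused for the same kind of extract.

Creatine phosphate and kinase usually cost relatively little, but you may be able to drop them along with the columns. Skip the PD-10 for part of your next batch and fuel it with 20 to 40 mM fructose-1,6-bisphosphate, retuning magnesium. Make both changes together, because this fuel relies on glycolysis, and desalting probably removes small molecules that the pathway needs. This can even raise yields in Pichia but may not suit your extract, so switch only if it matches your current signal.

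Before committing, run a dozen strong, middling and weak constructs in triplicate under the old and new conditions, check that the rankings hold, and recost with 15% extra for dead volume. If you're still over, screen once and replicate only the hits. Pool enough extract for all twenty plates so that batch differences don't force repeats.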